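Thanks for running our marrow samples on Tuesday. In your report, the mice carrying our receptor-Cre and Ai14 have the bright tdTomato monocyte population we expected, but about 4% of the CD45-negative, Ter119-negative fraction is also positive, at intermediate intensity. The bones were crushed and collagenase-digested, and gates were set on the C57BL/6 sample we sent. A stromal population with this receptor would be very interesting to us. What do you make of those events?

I wouldn't call them receptor-expressing stroma yet. Recombined Ai14 is usually very bright however weakly the Cre driver is expressed, so intermediate signal makes me suspect tdTomato acquired from your labeled myeloid cells. These are the possibilities, in the order I'd consider them.

1. The events may carry myeloid material. Marrow macrophages fragment during preparation and stick to other cells, sometimes with too little CD45 to be gated out, and endothelium can take up debris. Use tight singlet and viability gates, add CD11b and F4/80 to the dump channel, and include 2 mM EDTA after digestion.

2. They may be background that the C57BL/6 sample misses, since Ai14 can give low expression without Cre. Set the gate on an identically digested Cre-negative Ai14 littermate, and check compensation with a bright tdTomato-only sample.

3. They may be hematopoietic. Much of this fraction consists of erythroid and lymphoid precursors, so add CD71 and CD19, and identify stroma positively with PDGFRα or LepR and endothelium with CD31.

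4. They may be recombined stroma, as reporter brightness does vary between cell types. I'd expect a discrete population with consistent markers rather than a smear.

The quickest check is to sort a few hundred onto a slide. Recombined cells should be red throughout, including the nucleus, whereas acquired material appears as surface patches or puncta.

For the next run, I'd also crush and digest reporter bones together with bones from a ubiquitous GFP mouse, if you can get one. Intermediate tdTomato on GFP-positive stromal singlets would demonstrate transfer during preparation, though a negative result wouldn't exclude uptake in vivo.

If the population holds up, test sorted cells for the recombined allele and receptor mRNA, with a myeloid transcript to check contamination. If numbers are too low, use bone sections with stromal staining and RNAscope for the receptor. You'll want that expression evidence either way, because Ai14 also records past Cre activity.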